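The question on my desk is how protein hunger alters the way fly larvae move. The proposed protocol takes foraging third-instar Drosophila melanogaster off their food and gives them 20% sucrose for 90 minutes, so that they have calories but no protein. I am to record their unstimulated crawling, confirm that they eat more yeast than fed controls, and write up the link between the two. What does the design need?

A quick write-up would see more yeast eaten and faster crawling, and wrongly take the first as proof of what causes the second. These larvae also drink around twice as much as fed ones, and their crawling settles to about normal after 15 minutes on water, while they still lack protein. The concentrated sugar probably draws water out of them, which makes thirst the likely cause of the speed, though hunger may contribute alongside it.

My best bet is to make a controlled water rescue the center of the design.

First, I will set up four 90-minute treatments: standard food, paper with 200 g/L sucrose, paper with water, and complete food containing 20% sucrose. All rinses will be quick and alike, as a precaution against rehydration.

Next, I will measure drinking and yeast eating in separate dye assays of 15 minutes each. I expect both deprived groups to eat more yeast and move faster, with the water-paper group drinking normally. Yeast intake stays normal on the sweetened complete food, which ties the added appetite to missing nutrients.

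Then comes the essential comparison. Simply moving larvae to water would also end their sugar exposure, handle them and let time pass. So I will divide a single sucrose batch, giving half water and half fresh 20% sucrose for 15 minutes, with identical rinses. Fed larvae will get equal handling, and I will record all three groups together.

Slowing on water only would point to water balance or sugar load. Slowing in both halves would point to handling or time, and no slowing would send me to a protein rescue. I cannot shortcut this with osmotically similar sucralose, since on its own it starves larvae, and starvation speeds them up too.

I will give each behavior its own rescue test and write up two separate findings: yeast appetite, and faster crawling that likely involves thirst.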